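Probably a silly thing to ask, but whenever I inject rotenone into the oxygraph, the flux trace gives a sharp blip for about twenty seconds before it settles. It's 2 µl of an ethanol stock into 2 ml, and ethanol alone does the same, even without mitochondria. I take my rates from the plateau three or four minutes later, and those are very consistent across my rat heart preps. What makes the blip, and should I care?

It's a harmless injection artefact, and your rates are fine. Ethanol dissolves several times more oxygen than water does, so even 2 µl delivers a little extra oxygen, and the injection briefly disturbs the sensor signal. Because flux is the smoothed derivative of oxygen concentration, that tiny step becomes a sharp blip spread over several seconds.

Seeing it with ethanol alone and no mitochondria is exactly the right control. The blip is long gone by three or four minutes, and 0.1% ethanol is a routine amount, so keep it outside your averaging window and carry on as you are.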